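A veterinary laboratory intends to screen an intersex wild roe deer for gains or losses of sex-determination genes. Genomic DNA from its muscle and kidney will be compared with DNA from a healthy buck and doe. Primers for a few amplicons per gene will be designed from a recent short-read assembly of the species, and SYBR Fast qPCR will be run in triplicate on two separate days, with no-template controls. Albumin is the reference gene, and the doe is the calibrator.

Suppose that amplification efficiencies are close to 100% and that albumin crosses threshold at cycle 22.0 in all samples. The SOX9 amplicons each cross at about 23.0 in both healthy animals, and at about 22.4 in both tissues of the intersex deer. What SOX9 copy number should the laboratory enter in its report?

The obvious reading is three copies. SOX9 crosses 1.0 cycle after albumin in the doe and 0.4 cycles after it in the intersex deer, so ΔΔCt is −0.6. The relative dosage is 2^0.6, or about 1.5, and multiplying by the doe's two autosomal copies gives three.

Could the primers also be amplifying a SOX9 pseudogene? One carried by roe deer generally would contribute to the calibrator too, so it could not create a difference between animals, and it would make a real gain look smaller. To mimic this result, it would have to be present in the intersex deer, absent from both healthy animals, and carry intact primer sites for every amplicon. Nothing points to such an unusual insertion, and a simple duplication readily explains why all the amplicons rise by the same amount. The buck also matches the doe, and muscle matches kidney, as expected for a constitutional gain.

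The laboratory should report three copies of SOX9 across the regions assayed, compared with two in the healthy animals.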